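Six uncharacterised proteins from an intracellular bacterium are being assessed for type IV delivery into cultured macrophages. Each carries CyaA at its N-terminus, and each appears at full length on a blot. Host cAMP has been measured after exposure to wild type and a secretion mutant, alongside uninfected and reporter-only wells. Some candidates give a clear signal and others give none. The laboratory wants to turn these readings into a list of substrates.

A cAMP rise reports arrival of the fusion, because CyaA needs host calmodulin. Arrival requires both a genuine substrate and a reporter position that permits transport. A flat reading can mean that either is missing, and blots cannot distinguish them. Although signals are usually C-terminal, some substrates move efficiently only with CyaA at that end, so the permissive position must be found experimentally. It follows that each silent candidate remains unresolved. Rebuild it as candidate–CyaA in the same vector, score the orientations separately, and accept either one's reproducible, secretion-dependent rise above background.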